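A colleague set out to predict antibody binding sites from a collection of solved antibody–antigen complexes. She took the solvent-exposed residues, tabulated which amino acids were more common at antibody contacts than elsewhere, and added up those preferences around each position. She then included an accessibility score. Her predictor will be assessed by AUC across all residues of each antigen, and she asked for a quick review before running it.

Rebuild the table with every non-epitope residue in the background, buried ones included. For each amino acid a, use L(a) = log[p_epitope(a)/p_background(a)], then sum over spatial neighbours as before. Her assessment rewards telling surface from core, and that difference in composition gives the sum much of its power. Selecting exposed residues first leaves only the much weaker contrast between epitopes and other surface. The accessibility score will not fully repair the loss, even with its weight refitted. She should keep her current table only if it wins on identical homology-split folds.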